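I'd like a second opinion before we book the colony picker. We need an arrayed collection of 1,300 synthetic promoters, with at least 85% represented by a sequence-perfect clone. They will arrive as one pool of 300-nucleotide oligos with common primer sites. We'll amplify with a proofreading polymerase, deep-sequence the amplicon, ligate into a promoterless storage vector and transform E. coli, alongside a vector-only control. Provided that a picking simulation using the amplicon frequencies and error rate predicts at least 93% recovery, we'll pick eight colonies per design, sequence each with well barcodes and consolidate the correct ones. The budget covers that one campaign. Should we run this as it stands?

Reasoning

Eight picks per design means 10,400 colonies. If half were perfect and the pool were even, you would recover about 98 percent, so the scale is reasonable. Synthesis errors, uneven amplification and PCR chimeras could lower that, but full-length amplicon reads should expose them, and the vector-only plate will reveal empty background.

The simulation still assumes that a molecule's share of the amplicon predicts its share of the colonies. Modest random cloning variation might fit within your eight-point margin. These inserts, however, are promoters, and a promoterless vector does not stop them from firing. Any that E. coli recognises can transcribe into the backbone, disturbing plasmid replication or marker expression even with no reporter present. Designs intended for another host can do this too, particularly if they are AT-rich.

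That would make the losses systematic. Strong promoters could give small or missing colonies that the picker passes over, while synthesis errors that weaken them would be favoured. You could then have plenty of colonies and a clean control, yet lack perfect copies of the most active designs. Amplicon sequencing comes too early to see this, and barcoded sequencing comes after the money is spent. I cannot tell how large the effect will be without the sequences and backbone, but it could plausibly use up your margin.

So I would not book on the amplicon simulation alone. Use a low-copy storage vector with strong terminators on both sides of the insert. Then deep-sequence full-length inserts from a pooled plating of the actual transformation, grown as it will be for picking, and rerun the simulation using each design's frequency of perfect reads. If that still predicts about 93 percent, pick from the same transformation stock.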